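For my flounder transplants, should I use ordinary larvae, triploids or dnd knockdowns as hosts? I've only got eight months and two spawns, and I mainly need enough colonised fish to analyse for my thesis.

Use ordinary larvae. They survive best, need no extra optimisation and colonise well enough for analysis. Sterile hosts mainly pay off when you want donor-derived gametes, which you won't get in eight months, and developing triploidy or dnd knockdown could cost you a spawn.

Use the first spawn to compare stages before, at the onset of and after metamorphosis, then put the second into the best one. Onset suits Senegalese sole better than younger stages, though flounder may differ. Score PKH26-labelled cells three to four weeks after injection, alongside uninjected siblings, and confirm a subset with Vasa staining. Inject generously: at 50% survival and 20% colonisation, 300 larvae give 30 positives.

If your hatchery already makes triploids routinely, add a small group for someone to grow on. Knockdowns are only worthwhile if you have a validated morpholino and your question concerns competition with host germ cells.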